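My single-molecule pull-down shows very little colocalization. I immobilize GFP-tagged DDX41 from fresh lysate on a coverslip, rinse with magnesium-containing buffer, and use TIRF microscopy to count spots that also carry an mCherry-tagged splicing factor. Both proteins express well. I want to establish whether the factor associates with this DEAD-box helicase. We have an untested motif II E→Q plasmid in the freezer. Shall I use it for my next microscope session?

DEAD-box complexes can come apart during ATP turnover, and hydrolysis needs magnesium. Therefore, try preserving wild-type complexes first: lyse, rinse and image with 1 mM EDTA, leaving out magnesium and ATP. The benefit is uncertain for your enzyme, so prepare neighboring channels with magnesium alone and magnesium plus ATP or AMP-PNP. Your factor might require nucleotide or be evicted by it.

Choose the condition giving the highest fraction of bait spots with partner, above a noninteracting control. Use E→Q only if it raises that fraction, since even an RNA-clamping mutant can bind proteins poorly.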